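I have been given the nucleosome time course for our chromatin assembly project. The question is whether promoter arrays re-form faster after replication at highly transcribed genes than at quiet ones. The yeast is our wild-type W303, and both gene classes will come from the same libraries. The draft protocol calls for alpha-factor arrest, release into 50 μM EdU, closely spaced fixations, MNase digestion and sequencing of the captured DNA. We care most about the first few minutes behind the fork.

I will keep the EdU and concentrate my samples at the very start of S phase. Wild-type nucleosomes organize with a half-time near two minutes and are about 90% restored by five, so everything depends on catching young DNA.

When would this label worry me? In cac1Δ, release into 50 μM EdU can activate the checkpoint and badly impede replication. For a time course involving that mutant, I would shift both strains from heavy to light isotopes and recover replicated DNA on CsCl gradients. But my only strain is wild type, which tolerates this dose, and my comparison is between genes in the same cells.

Switching would only cost me. Enrichment would drop from roughly 20-fold to 6-fold, and my youngest DNA would be about five minutes old instead of three.

So I will fix, digest, attach biotin by click chemistry, capture on streptavidin and sequence alongside input. After confirming that early reads peak at origins, I will compare nascent and input promoter profiles for each gene class at matched DNA ages.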